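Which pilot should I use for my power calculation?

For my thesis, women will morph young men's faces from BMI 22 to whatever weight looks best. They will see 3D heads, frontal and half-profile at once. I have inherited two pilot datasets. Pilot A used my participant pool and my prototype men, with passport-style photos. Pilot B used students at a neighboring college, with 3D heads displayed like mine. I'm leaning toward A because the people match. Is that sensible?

Use B, because matching the display matters most. Swapping similar raters, or the men averaged to build a photographic transform, typically shifts the optimum by only a tenth or two of a BMI unit. Going from frontal photos to two-view 3D raises it by around one and a half. Pilot A could have you powering for a slimming effect that your heads will never produce.

As a cross-check, add about 1.4 to A's mean and see whether it lands near B's. That figure has only been established for a small selection of young white male faces. To get your own, let the same women do both formats in randomized blocks and average their 3D-minus-photo differences. Keep the formats apart when testing against 22.

If B sits close to 22, choose your sample size for a usefully narrow confidence interval. Look at its raw trials too. A cluster around 22 suggests a preference, provided people actually moved the slider, while an even spread suggests they didn't care or couldn't see the change.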